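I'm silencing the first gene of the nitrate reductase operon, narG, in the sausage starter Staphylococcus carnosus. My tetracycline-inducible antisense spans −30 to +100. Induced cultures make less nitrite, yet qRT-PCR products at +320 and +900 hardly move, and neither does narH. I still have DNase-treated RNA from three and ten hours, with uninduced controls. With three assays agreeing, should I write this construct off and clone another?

Keep the construct for now. All three assays sit downstream of the pairing site, and that RNA can remain abundant after the site itself is lost. Their agreement cannot show that silencing failed.

The decisive measurement uses a forward primer at roughly +10 to +30 and a reverse at roughly +160 to +200. This spans the antisense boundary, so it needs continuous narG message and cannot exponentially amplify your insert. Confirm that on plasmid free of chromosomal DNA.

Make random-primed cDNA from both harvests, as silencing may fade by ten hours. Run the new pair beside the old ones. For each separately, take narG or narH Ct minus reference Ct, subtract the uninduced value from the induced, and convert this ΔΔCt to the fraction left with 2^(−ΔΔCt).

A fall at the boundary alone indicates local depletion. That pattern has little evidence behind it and not every lab sees it, so test yours: inducer should leave empty-vector cells unchanged, and equally mixed induced and uninduced RNA should read linearly halfway. If nothing falls, verify antisense expression and assay the enzyme.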